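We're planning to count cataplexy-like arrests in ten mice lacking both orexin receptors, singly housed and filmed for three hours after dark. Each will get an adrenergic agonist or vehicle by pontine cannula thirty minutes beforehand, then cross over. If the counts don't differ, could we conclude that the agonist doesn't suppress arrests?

Best answer: Your only reference is itself a manipulation, and a reference displaced towards the expected result conceals real effects. Bacterial geneticists can miss a weak promoter this way. For unknown reasons, their empty reporter can read above the true background, matching a DNA fragment that really drives expression.

Your vehicle sessions could similarly look like successful treatment, making an active agonist seem idle.

So, no. On limited evidence, pontine cannulation plus vehicle removes roughly 95% of arrests, probably through stress, though intraperitoneal saline doesn't. Plan for under one per session, enough only to reveal large increases. Record preoperative counts and pilot the vehicle procedure first. If vehicle counts stay near zero, give both rates and report suppression as unresolved.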